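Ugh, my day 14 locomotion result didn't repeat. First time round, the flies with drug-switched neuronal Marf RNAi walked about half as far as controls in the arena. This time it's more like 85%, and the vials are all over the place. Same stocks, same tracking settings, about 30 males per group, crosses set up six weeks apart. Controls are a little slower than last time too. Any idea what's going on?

My best bet is uneven drug dosing, which would explain both the weaker effect and the scatter between vials. Compare the food batches, drug stock age and flipping records. If the drug induces your RNAi, as with RU486, suspect old or poorly mixed food. If you withdraw it, as with trimethoprim and Gal80-DD, suspect a higher rearing dose or carryover.

Next is rearing or testing conditions, especially as the controls slowed too. Dry food, crowding, a cooler arena or a different testing hour could all narrow the gap. Plot both runs by vial and testing order. Thirty males may be only two or three vials, so the first run could also have overestimated the effect.

I'd repeat with one fresh food batch, mixing new drug stock in thoroughly below 60°C. Match parent numbers, flip every two days, and use six vials of ten males per group, treating vials as replicates. Include uninduced siblings and control RNAi on both foods, and interleave groups at the same hour and temperature.

Freeze heads from each vial for Marf qPCR, including this run's if you still have them, though non-neuronal RNA will dilute the drop. If walking tracks knockdown, induction is the problem. If knockdown is consistent and the effect stays small, test day 21 and a second Marf hairpin.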